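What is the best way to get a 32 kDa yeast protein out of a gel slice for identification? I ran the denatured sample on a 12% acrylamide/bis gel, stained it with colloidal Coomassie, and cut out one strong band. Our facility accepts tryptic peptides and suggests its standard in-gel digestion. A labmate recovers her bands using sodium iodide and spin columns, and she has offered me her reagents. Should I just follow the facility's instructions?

Yes, follow the facility's instructions. Your labmate's approach is for agarose, which dissolves in warm iodide so that the protein can be captured on silica. In that procedure, protein tends to remain stuck on the column, possibly because it oxidizes and crosslinks while being heated. Adding about 1% DTT or β-mercaptoethanol before melting greatly reduces that loss.

Your band is in ordinary crosslinked polyacrylamide. It will not dissolve that way, and an in-gel digest involves neither hot iodide nor eluting intact protein from silica, so that loss cannot arise.

Dice the band with a clean blade, destain it in ammonium bicarbonate and acetonitrile, and then reduce and alkylate as the facility directs. The DTT in that step has its usual job of opening disulfides, so keep it at the stated concentration. Wash and dehydrate the pieces, let them swell in trypsin solution, and digest overnight at 37 °C. Extract the peptides with acidified acetonitrile, dry them, and desalt if requested. Wear gloves throughout to keep keratin out of the sample.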